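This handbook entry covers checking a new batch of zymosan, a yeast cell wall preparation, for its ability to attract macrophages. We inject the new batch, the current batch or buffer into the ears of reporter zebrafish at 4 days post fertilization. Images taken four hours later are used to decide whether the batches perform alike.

1. Image beyond the vesicle, because at 4 days macrophages may gather outside it. Reserve interior-only scoring for injections at 3 days, when entry is easier.
2. Film a few larvae first, since this pattern is known only qualitatively, from bacterial infection.
3. Fix an outer boundary where macrophage densities for the current batch and buffer become equal, so both batches are scored alike.
4. Add interior and surrounding counts, because the interior alone could hide a weak batch.
5. Subtract the buffer mean from each batch's mean to allow for resident and wound-attracted cells.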